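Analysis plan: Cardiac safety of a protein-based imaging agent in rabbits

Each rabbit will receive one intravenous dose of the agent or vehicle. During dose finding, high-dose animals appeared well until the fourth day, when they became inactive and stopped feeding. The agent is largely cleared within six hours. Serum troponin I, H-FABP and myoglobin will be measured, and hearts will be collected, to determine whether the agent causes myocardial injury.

These proteins enter blood while damaged cells leak and disappear after leakage stops, even if damage persists. Release can start after peak exposure and finish before illness, so sampling only at those moments could miss it.

The primary comparisons will therefore be at 24 and 48 hours, while rabbits appear well, with 6–8 hours added if feasible. Each will use concurrent vehicle controls bled identically from the ear. Troponin will be the primary outcome, supported by the two markers that skeletal muscle also releases.

Samples at 72 hours and during illness will be secondary. Rabbit troponin can keep climbing that late, but normal values then will not exclude injury.

Heart tissue, including that from welfare euthanasia, will be fixed in glutaraldehyde for electron microscopy. Normal histology or echocardiography will not override elevated troponin.

Evidence for these times is limited, and laboratories report different durations of elevation. Before finalizing them, the study lead should check a pilot series at 2, 6, 12, 24, 36, 48 and 72 hours, within humane limits. Negative conclusions will cover only the sampled times.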